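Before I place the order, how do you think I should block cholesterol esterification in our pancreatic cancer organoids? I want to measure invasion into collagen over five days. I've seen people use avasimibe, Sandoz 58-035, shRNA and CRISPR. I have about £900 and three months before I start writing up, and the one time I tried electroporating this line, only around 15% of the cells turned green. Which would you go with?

I'd buy Sandoz 58-035. It fits your budget and deadline, avoids transfection, and has fewer known off-target problems than avasimibe, which can also suppress glucosylceramide synthase, at least in T cells.

Pilot 1, 3 and 10 µM, and take the lowest dose that suppresses cholesteryl esters without harming viability over five days. Pretreat for 24 to 48 hours, include it in the collagen and medium, and refresh every two days with matched DMSO. Measure growth alongside invasion, since smaller organoids can simply look less invasive, and keep serum or lipid supplements constant.

Spend the remainder on a cholesterol ester assay and a second inhibitor, such as nevanimibe. If lentivirus is already running locally, two SOAT1 shRNAs with selection would be stronger confirmation. I'd skip CRISPR, as optimising delivery and validating lines could consume your three months.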